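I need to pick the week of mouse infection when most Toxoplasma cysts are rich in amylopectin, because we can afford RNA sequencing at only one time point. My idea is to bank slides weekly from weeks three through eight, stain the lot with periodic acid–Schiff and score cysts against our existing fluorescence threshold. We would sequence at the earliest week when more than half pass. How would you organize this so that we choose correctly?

A rushed screen could select too late a week, or none, if you bank slides by fixing and storing them in −20 °C methanol. Alcohol sounds safe for glucans, but it dulls these water-insoluble granules' fluorescence. The rise and fall remain visible while fewer cysts pass your threshold.

Instead, immerse every harvest in phosphate-buffered 4% paraformaldehyde for 30 minutes, then transfer it to phosphate-buffered saline at 4 °C. Confirm that your threshold came from identically prepared slides. The evidence is qualitative and safe holding time is unsettled, so compare briefly stored and five-week-old slides from one preparation before committing.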